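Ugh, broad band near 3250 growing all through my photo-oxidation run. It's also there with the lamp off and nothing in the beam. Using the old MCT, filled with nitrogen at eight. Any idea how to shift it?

That's almost certainly ice on the cold detector. Ice absorbs near 3250 cm⁻¹, and in an old MCT with a softening vacuum, residual water gradually freezes out after filling. Seeing it with an empty beam and no lamp clears your chemistry.

To confirm, let the detector warm fully to room temperature, usually overnight or longer, then refill. Once it settles, in about 20 to 30 minutes, take a background and collect empty-beam spectra every ten minutes. The ice dip in the single-beam spectrum should have shrunk or gone, then creep back. Short nitrogen hold time or a sweating case also points to poor vacuum.

Warming only buys time, since the water stays inside. The lasting fix is to have the dewar pumped out and its seals checked by the manufacturer or someone with the right valve adaptor and a turbo pump. Don't improvise a bake, as the element is easily damaged by heat. If you see condensation on the outside of the window, improve the dry purge too.

Meanwhile, use a DTGS detector if you have one and your kinetics take minutes. Otherwise, run soon after cooling and take fresh empty-beam backgrounds immediately before each time point.

Today's run may be recoverable by subtracting a scaled empty-beam ice spectrum, so save one before warming up. Bands well clear of the ice should be usable, but repeat anything that depends on bonded N–H or O–H intensity.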